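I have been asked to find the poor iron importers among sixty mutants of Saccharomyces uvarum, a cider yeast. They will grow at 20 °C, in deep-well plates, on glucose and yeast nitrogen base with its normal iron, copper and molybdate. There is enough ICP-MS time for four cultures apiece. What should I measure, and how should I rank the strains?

Ranking by iron is tempting, but I would be looking for a fault in a quantity the cell works to keep constant. Where there is such control, the total may barely move when one source fails. My medium has plenty of iron, so the mutants I want could land in the middle of the list.

What else might move? I can't deduce that, but in S. cerevisiae, losing high-affinity iron uptake can raise molybdenum with no significant shift in iron, copper, cobalt, manganese or zinc. Nobody knows why. The pattern is thinly documented, and in other conditions iron or copper does drop. A close relative might behave similarly, which I need to check.

I'll first run the parent with and without iron limitation, plus a FET3 deletion if I can get one, keeping harvest and washes identical. If Mo rises, I'll normalize the screen for biomass and plate and take anything near Z = 3.5 or above for Mo, or −3.5 or below for Fe or Cu. High Mo will mean possible iron shortage, perhaps through poor copper supply. Each candidate then goes onto chelator plates, and onto glycerol with and without added metals to look for mitochondrial faults.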